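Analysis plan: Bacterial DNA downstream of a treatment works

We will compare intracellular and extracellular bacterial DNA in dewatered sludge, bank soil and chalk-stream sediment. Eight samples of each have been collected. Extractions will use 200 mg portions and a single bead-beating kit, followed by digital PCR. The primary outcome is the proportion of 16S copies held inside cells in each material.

We will first decide, per material, whether solids enter lysis, since they can forfeit more DNA than attached cells supply. Published experience is mixed, so we will check locally.

Replicates spiked with gram-positive and gram-negative cells will be washed and cleared at 500×g for 10 minutes. Suspended cells will be pelleted at 10,000×g for 30 minutes. Using constant buffers, we will compare copies recovered per copy added for pellet, solids and both together. Where combining underperforms the pellet, as seems likeliest for sediment, solids will be extracted separately. Otherwise, they will stay in.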